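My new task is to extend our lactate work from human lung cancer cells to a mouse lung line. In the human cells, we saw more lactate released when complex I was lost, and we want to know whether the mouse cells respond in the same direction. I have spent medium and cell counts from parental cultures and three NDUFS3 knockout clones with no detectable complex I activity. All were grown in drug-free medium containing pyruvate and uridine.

Moving from human to mouse would make me pause if an inhibitor concentration were moving with us, because it might block only part of the enzyme in the new cells. Here the activity was removed genetically, and it is already confirmed absent. There is no dose to transfer and nothing to titrate.

So the ordinary comparison stands. I will assay lactate, subtract the medium blank, and normalize to cell number over the collection period. Then I will compare each clone with the parental cultures and see whether all three agree.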